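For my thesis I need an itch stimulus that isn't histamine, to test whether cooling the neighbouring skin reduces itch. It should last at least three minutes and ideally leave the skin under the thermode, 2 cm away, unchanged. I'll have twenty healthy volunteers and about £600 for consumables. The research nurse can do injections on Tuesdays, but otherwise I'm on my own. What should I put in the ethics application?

I would propose cowhage spicules. They give a largely histamine-independent itch that peaks within a couple of minutes and usually lasts five to ten, with little or no flare to reach the thermode. You can apply them yourself on any day, and they should fit your budget, though I would secure a supplier now.

The application should cover these points:

1. Describe the stimulus as 40 to 45 spicules, counted under magnification and rubbed into about 1 cm² of volar forearm for 45 seconds. Remove them with tape after each trial.
2. Compare cooling at about 20 °C with the same thermode at 32 °C, in counterbalanced order on opposite arms. Request up to four applications per visit, on fresh sites at least 20 minutes apart, and a range of 15 to 32 °C so that adjustments need no amendment.
3. Collect itch ratings every 10 to 15 seconds for ten minutes, with burning and pricking rated separately. Make mean itch during three minutes of cooling the primary outcome, starting the cooling at a fixed time. Twenty people gives 80% power for a paired effect size of about 0.66.
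4. Include a pilot in four or five people to check itch duration and the skin at 2 cm. Measure temperature at the itch site too, in case the cooling spreads.
5. Allow for screening and replacing weak responders, such as those peaking below 3 out of 10.
6. Exclude people with skin disease, neuropathy, cold urticaria, Raynaud's, legume allergy, previous anaphylaxis, pregnancy or recent antihistamine use.
7. List the risks as itch, stinging, brief redness and, rarely, allergy, with stopping rules and named first aid cover. Handle spicules with gloves, forceps and eye protection, away from draughts.

Name BAM8-22 on heat-inactivated spicules as a fallback if cowhage batches prove inconsistent, although it costs more. Intradermal beta-alanine is cheap and causes little flare, but its itch is milder and would tie you to Tuesdays. Injected BAM8-22 (50 µL at 0.04 mg/mL) also causes little flare, but pilot either for duration. Avoid injecting cowhage extract, which can trigger an axon reflex flare wide enough to reach your thermode.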